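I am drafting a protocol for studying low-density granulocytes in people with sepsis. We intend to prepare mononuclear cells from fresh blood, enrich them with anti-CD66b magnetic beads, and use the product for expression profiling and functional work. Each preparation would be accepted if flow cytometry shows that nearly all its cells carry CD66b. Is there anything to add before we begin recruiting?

Add CD14 as a required stain before and after enrichment. In sepsis, the beads may recover CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high CD14⁻ granulocytes, so a mixed product could meet your acceptance rule. Plot the two markers against each other on live singlets, keeping monocytes in the gate, and report both percentages for each participant. The usual proportions are not well established. Name the product "CD66b⁺ cells enriched from PBMCs," and sort the CD66b-high CD14⁻ population whenever a conclusion must apply specifically to granulocytes.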